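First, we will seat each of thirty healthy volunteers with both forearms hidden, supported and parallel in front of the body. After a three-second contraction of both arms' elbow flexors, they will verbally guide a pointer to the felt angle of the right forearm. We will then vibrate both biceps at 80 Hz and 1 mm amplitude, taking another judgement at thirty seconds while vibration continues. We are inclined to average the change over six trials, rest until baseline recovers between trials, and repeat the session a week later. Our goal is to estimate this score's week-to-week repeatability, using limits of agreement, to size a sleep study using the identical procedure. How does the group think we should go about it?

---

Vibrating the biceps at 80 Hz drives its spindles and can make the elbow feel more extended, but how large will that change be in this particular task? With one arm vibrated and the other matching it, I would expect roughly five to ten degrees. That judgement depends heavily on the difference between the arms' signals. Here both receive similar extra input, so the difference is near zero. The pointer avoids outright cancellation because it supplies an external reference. Would it matter if the left arm still reduced the shift somewhat? It would if the aim were to isolate the right arm's position sense. Here the aim is to learn how much this particular score varies between weeks, and the sleep study will collect it in exactly the same way. Any interaction between the arms is therefore part of the quantity being measured.

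Are the trials comparable? The flexor contraction gives the spindles a consistent starting history, waiting for baseline recovery limits carryover, and averaging six changes cuts independent noise by a factor of about 2.4. Thirty volunteers will estimate the standard deviation of the weekly differences with a relative standard error near 13 percent, which is adequate for planning.

I am confident that the design fits its purpose and would run it unchanged. I would plot each person's difference against their mean, calculate the bias and limits of agreement, and carry the spread of those differences into the sample size calculation, allowing a modest margin for its uncertainty.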